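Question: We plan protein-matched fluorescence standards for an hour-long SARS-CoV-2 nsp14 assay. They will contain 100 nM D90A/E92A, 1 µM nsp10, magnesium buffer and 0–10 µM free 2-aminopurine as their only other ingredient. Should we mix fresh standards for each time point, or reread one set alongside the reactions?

Best answer: A supposedly inert enzyme sitting in a reference well gives me pause, because leftover activity can shift a reference over time. With nsp10, this mutant can slowly release 2-aminopurine from RNA. Other labs detect no cleavage by FRET or gel, so anyone using it as a negative control on RNA should check the subunits singly and together.

That rise, however, requires incorporated reporter, which brightens when cut out. Your standards contain no RNA, and their reporter is already free. Even wild type would have nothing to excise.

Make one set and reread it on the reaction plate, exciting at 310 nm and reading at 380 nm as usual.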